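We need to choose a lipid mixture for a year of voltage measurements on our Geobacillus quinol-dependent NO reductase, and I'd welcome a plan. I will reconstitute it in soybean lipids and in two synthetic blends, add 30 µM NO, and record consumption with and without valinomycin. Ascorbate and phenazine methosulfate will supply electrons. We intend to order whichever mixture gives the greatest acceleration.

Your purchase rests on the ratio of uncoupled to coupled rate, so settle the ionophore and the NO concentration before ranking anything.

Start with enzyme in detergent. Run it plain, with solvent, and with valinomycin or CCCP at the doses you would really use. The evidence is limited to one quinol-dependent reductase, which loses up to about a third of its activity with valinomycin and none with CCCP. CCCP alone at 10 µM serves for that protein, so adopt it if yours is also unaffected. Should you need valinomycin despite a loss, run both in liposomes. They stimulate the known enzyme similarly there, so it isn't established that valinomycin conceals any coupling. Don't add the detergent loss back, as that could overstate the ratio.

Next, for each mixture, let separate coupled and uncoupled samples consume all their NO. Find where the rate is highest and calculate the ratio from slopes at that same concentration. Avoid relying on the first seconds at 30 µM. The known enzyme peaks at 5–10 µM and is inhibited beyond about 20 µM, which shows clearly in liposomes only once they are uncoupled. Good vesicles could therefore look mediocre. Keep reductant and mediator constant across mixtures, since raising them weakens this inhibition.

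Then make sure that the gradient comes from the enzyme. Repeat with a second donor system, and verify that vesicles of the non-electrogenic cytochrome c-dependent reductase show no acceleration with your present donors at similar turnover.

Finally, co-reconstitute an aa3-type oxidase in each mixture and measure its ratio with oxygen. Leaks push this towards 1. Divide the NO ratio by the oxygen ratio when comparing the reductase between preparations, but keep the oxygen value in view, because tightness is what you are buying.

Order the mixture that holds a gradient best and gives a reproducible, controlled NO ratio above 1.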